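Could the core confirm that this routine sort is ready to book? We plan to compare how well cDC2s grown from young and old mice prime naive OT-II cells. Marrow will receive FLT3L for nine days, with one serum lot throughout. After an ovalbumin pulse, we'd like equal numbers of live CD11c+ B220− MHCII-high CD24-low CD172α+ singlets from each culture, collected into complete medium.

We'd change one thing first. Equal numbers within a gate are equal numbers of a cell type only if nothing else qualifies, and definitions drawn from finished cells often go untested against earlier stages. BCMA is a cautionary case: the gene is specific to antibody-secreting cells in adult mice, but a permanent lineage label driven from it marks every tissue, probably because it switches on briefly in the embryo.

Your cultures still contain an earlier stage that passes all five of your criteria. These CD115+ CX3CR1+ precursors may account for half the collected cells, and although they load heavily with antigen, they stimulate naive T cells poorly. Priming per cDC2 would be underestimated. If age alters their share, which needs measuring, you could mistake that for altered cDC2 function.

Please add CD115, CX3CR1 and CD83, supply fluorescence-minus-one tubes, and deliver the samples on ice. We'll sort CD115− CX3CR1− cDC2s into CD83+ mature and CD83− immature fractions, save the precursors separately, and record all three frequencies per mouse. Then compare ages within matching fractions, titrated against 25,000 OT-II cells for three to five days.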